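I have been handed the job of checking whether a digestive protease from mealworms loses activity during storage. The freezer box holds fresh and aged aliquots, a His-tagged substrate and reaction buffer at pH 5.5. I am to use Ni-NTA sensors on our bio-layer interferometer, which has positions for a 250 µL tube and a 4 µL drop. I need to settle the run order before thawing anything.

I should wash the loaded sensor in a tube, then do the final wash and digestion in drops. At this acidity, substrate slips off the nickel in a tube, so even dead enzyme would look active. In a drop, net loss essentially ceases, probably because the tag reattaches. I will allow 60 seconds in the tube and 30 in the drop, expect a level line, then swap in enzyme and fit the early slope. I won't subtract tube drift. Since the evidence is slim, I'll verify flatness with a buffer-only drop.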